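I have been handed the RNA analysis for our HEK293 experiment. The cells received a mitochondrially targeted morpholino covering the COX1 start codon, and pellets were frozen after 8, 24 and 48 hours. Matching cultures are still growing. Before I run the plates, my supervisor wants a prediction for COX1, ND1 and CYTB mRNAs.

My instinct says nothing changes, since morpholinos do not cut RNA. But in cells this blocker can deplete COX1 mRNA fast, so I predict a strong fall, with ND1 and CYTB steady. I will calculate 2^(−ΔΔCt) against those two and a nuclear reference, and confirm silencing by labeling new proteins under emetine. I also need an internal-site morpholino, which should spare both synthesis and transcript. Impaired translation might explain a loss, yet ribosome inhibitors lower, raise or spare this mRNA depending on the lab. I must check my prediction in our cells.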